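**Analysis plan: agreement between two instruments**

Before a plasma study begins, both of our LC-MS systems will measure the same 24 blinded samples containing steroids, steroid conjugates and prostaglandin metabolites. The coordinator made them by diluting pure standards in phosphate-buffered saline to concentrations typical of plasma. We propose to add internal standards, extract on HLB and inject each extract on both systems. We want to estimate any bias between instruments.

Each peak in this exercise comes from a pure compound dissolved in salt solution and carried through a cartridge. In real plasma, hormones bind proteins and can be lost when those proteins are precipitated, which is the reason to digest with proteinase K first. The coordinator's saline contains no protein, so an enzyme would have nothing to release. We will extract directly on HLB as proposed and report each analyte's mean paired difference and limits of agreement. Recovery from plasma will need its own validation.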